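A label can alter what a molecule does while routine checks stay normal. Fission yeast with fluorescently tagged spindle motors grow well and make spores, yet their first meiotic spindles can be abnormal because the motors are partly impaired. Only comparing that particular process with an untagged strain exposes the fault. Any labelled molecule needs testing in the function being studied.

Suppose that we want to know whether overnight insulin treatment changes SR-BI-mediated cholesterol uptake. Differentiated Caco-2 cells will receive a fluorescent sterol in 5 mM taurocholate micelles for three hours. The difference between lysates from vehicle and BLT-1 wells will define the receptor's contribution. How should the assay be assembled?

Once again a labelled molecule represents a native one, whose interactions it may not share. The sterol corresponds to the motor, and ample fluorescence reassures as falsely as ample spores. If the dye opens another entrance, the difference between wells shrinks, and regulation by insulin goes unseen.

This can happen with 22-NBD-cholesterol, which probably enters passively and can show no SR-BI component regardless of replication. Choose 21-methylpyrenyl-cholesterol at 5 µM, expecting 10 µM BLT-1 to remove over 60% of its signal. As laboratories do not all agree, confirm this beside NBD before adding insulin. Do not subtract NBD as passive background without testing its response to ezetimibe and SR-BI knockdown.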